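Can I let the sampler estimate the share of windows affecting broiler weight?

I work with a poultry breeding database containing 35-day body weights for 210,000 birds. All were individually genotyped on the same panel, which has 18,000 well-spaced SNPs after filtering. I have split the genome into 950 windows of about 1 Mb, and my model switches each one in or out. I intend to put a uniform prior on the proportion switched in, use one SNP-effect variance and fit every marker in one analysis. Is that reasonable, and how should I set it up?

Yes, go ahead with direct estimation.

The time to worry is when SNPs vastly outnumber records, as with several hundred thousand markers on a few thousand animals. A model like yours can then switch on almost every window, probably because each offers enough SNPs to absorb noise. In that case you would estimate the proportion on an evenly thinned subset and fix it for the dense run.

You have more than eleven birds per SNP and only about nineteen SNPs per window. That imbalance is absent from your data, so there is no reason to drop markers or add a second stage.

Here is how I would run it.

1. Keep all 18,000 SNPs in your W = 950 windows, and account for the usual effects, such as sex and hatch.
2. Give each SNP in an active window an inclusion probability of min(1, k/m), where m is the number of SNPs in that window. At your density, k = 10 is a sensible choice.
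3. Set the prior mean of the common variance to Va/(H × P₀ × W × k). Va is the additive genetic variance for weight, H is average heterozygosity and P₀ is your initial value for the proportion P.
4. In every iteration, count the active windows, w, and sample P from Beta(1 + w, 1 + 950 − w). This update follows from your uniform prior.
5. Launch chains from dispersed values, say 0.05 and 0.5. Discard burn-in, inspect the traces and confirm that they settle on the same distribution.
6. Report the posterior mean and credible interval of P. You can take window inclusion probabilities from the same chains.

Do stay with one variance. If each window has its own, the sampler can silence it either by switching it off or by shrinking that variance, which makes P hard to identify even on a modest panel.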